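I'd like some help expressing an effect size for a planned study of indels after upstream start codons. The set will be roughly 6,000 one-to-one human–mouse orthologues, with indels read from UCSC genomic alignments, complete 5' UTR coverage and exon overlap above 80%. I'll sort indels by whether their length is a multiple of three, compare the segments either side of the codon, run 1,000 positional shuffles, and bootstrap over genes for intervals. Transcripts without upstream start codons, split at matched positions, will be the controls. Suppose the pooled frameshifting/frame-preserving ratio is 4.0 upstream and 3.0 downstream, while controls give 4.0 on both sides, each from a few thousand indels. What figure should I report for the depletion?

Frame-preserving indels provide the baseline, so the natural measure is an odds ratio. Downstream against upstream gives 3.0/4.0 = 0.75. The controls give 4.0/4.0 = 1, leaving the adjusted value at 0.75.

Aligners do disagree about some gap lengths, which could shift the absolute ratios. To create this contrast, however, the errors would have to favour multiples of three specifically after upstream start codons. UCSC nucleotide alignments take no account of reading frame, the same procedure covers both segments, and your controls show no positional trend. Aligner choice is therefore an implausible source of the difference.

With about 3,000 indels in each of the four sets, a rough 95% interval would be 0.63 to 0.89. Use your gene bootstrap of the whole adjusted ratio for the published interval. The frameshifting share falls from 80% to 75%, but that understates the loss because removing frameshifts also shrinks the total.

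Report a 25% downstream depletion of frameshifting relative to frame-preserving indels (control-adjusted odds ratio 0.75).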